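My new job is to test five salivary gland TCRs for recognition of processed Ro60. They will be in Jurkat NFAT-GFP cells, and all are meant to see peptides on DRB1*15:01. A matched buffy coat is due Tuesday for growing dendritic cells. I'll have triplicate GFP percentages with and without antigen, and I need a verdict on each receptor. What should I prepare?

A Ro60 reporter can turn strongly green on dendritic cells that were never given antigen. If I demand a rise on loading, I could throw out a real receptor. Perhaps the cells display their own Ro60, though another peptide or an unshared donor DR molecule could explain it too.

So I mustn't turn the whole buffy coat into dendritic cells. I'll save monocytes and PBMCs, which may have lower baselines. Each overnight well gets 50,000 reporters with 50,000 dendritic cells, 50,000 monocytes or 300,000 PBMCs, loaded or unloaded.

All three present complexed Ro60. I'll give protein and high-titer patient IgG an hour together, then dilute tenfold to 2 and 20 µg/mL respectively, starting the dendritic cells during maturation. I also need peptide, healthy-IgG, unrelated-complex, reporter-only and irrelevant-TCR controls. Anti-DR versus isotype, at 10 µg/mL, will tell me only whether a signal depends on DR.

If unloaded dendritic cells are quiet, I'll use them. If their signal is high and blockable, I'll keep the peptide-confirmed receptor and base my verdict on a blockable rise with quieter cells.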